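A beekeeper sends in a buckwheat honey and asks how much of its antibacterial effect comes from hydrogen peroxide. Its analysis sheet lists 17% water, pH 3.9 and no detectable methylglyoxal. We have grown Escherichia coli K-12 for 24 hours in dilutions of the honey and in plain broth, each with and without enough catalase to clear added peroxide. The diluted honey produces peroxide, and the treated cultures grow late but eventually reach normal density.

Let D be the extra time needed to reach 10% of the untreated maximum optical density, relative to broth with the same catalase treatment. If delays add, D(honey) = H + N, the peroxide and non-peroxide parts.

Catalase removes H, but can also relieve some methylglyoxal inhibition, R. Thus D(honey + catalase) = N − R, and the difference is P = H + R. Methylglyoxal-rich honeys therefore need matched controls to estimate R.

This honey has no detectable methylglyoxal, so R drops out. Subtract as usual and report P/D(honey) as the peroxide share.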